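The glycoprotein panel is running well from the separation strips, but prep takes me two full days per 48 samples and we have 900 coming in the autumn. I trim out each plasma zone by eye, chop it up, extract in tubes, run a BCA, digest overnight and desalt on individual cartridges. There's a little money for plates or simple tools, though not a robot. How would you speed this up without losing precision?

I'd move everything into 96-well plates and replace trimming and chopping with one piece cut in a jig. That should give you about 80 samples plus QCs in the same two days, with much less handling, or twice that with staggered plates.

- On glass-fiber lateral-flow strips, cut about 5 and 20 mm beyond the red cell front, staying within the plasma zone. Protein yield per area is much higher in the first 5 mm and falls gently after that, so small punches are sensitive to placement.
- Extract the piece unchopped in a sealed deep-well plate, starting with 200 µL of your current buffer, or enough to cover it, and an hour's shaking.
- Keep the BCA in microplate form if you normalize to total protein, which corrects the remaining shifts between strips but also removes real differences in total protein. Otherwise, drop it if a pilot shows that yields are consistent enough for a fixed trypsin amount, around 1:20 to 1:50.
- Keep the overnight digest, which costs no hands-on time, and add any labeled standards as early as practical.
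- Desalt on a 96-well plate with your current sorbent, so glycopeptide retention stays similar.

Buy a multichannel pipette and jig first, then a vacuum manifold unless your centrifuge takes the stacked plates.

Before autumn, check the window by running a BCA on consecutive 5 mm sections from a few strips, since devices may differ. Then compare both methods on about 20 paired samples, plus six replicates of one donor, aiming to match your present CVs. For the study, randomize samples, include a blank and four pooled QCs per plate, and buy one lot of trypsin.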